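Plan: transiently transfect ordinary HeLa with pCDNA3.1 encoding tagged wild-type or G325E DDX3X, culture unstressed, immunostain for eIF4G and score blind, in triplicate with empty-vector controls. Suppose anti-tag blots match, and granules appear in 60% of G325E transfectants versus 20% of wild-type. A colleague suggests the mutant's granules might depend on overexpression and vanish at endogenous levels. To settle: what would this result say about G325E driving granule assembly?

Granule assembly depends on concentration, and excess DDX3X can nucleate stress granules without added stress. That may account for the 20% seen with wild-type, which I can judge against the empty-vector background.

For overexpression to explain the gap, though, the mutant would have to be more abundant. The blots match, and both constructs share the vector, transfection procedure and endogenous DDX3X background. Blind scoring of eIF4G also means I am counting granules containing a translation factor, rather than simply clumps of tagged protein. The difference between the groups is therefore attributable to the substitution.

My colleague's suggestion concerns how much protein the effect requires. The percentages could well fall at endogenous levels, and a knock-in would be needed to claim that granules form at that dose. That would not undo the comparison at matched expression.

If consistent across the triplicates, the result shows that G325E promotes granule assembly in otherwise unstressed HeLa cells, giving about three times as many granule-positive transfectants as comparably expressed wild-type.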